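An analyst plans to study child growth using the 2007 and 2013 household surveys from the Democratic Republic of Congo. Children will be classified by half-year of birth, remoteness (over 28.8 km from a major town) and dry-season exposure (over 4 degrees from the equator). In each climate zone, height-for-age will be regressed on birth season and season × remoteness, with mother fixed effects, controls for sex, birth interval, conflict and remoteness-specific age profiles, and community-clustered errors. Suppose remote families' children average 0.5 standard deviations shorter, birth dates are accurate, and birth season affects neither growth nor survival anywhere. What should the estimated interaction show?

I think of fixed effects as a tool built for panels, where each unit has a stable level and an exposure that varies within it. Do these families fit? Siblings share a mother and recorded location, but many are born in different half-years, so they do. Could the 0.5 standard deviation deficit leak into the interaction? It is shared by siblings, so the mother effects remove it entirely, along with any fixed family traits associated with birth timing.

The method also needs siblings to be comparable after adjustment. Height-for-age falls steeply in early life, and survey timing ties birth season to age, so faster faltering in remote children could imitate an interaction. However, the age profiles are remoteness-specific, and provided they follow that early curvature, I would expect little residual bias. Accurate dates remove artefacts from misreported birth months, and season-independent survival removes that route for selection.

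I therefore expect an interaction near zero in each climate zone, with confidence intervals covering zero about 95% of the time. An occasional significant estimate would be ordinary chance. The remote children's height deficit is absorbed by the mother effects and will not appear as a seasonal effect.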